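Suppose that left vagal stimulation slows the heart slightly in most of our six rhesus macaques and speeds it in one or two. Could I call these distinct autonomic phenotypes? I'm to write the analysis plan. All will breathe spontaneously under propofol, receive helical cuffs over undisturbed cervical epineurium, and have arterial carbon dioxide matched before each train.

Unequal baseline ventilation is the natural suspect, but we will match carbon dioxide.

I am, though, treating identical placement as identical stimulation. When anatomy varies inside a covering that nobody opens, the same device can reach different structures, and differences in input masquerade as differences in responsiveness.

The rhesus sympathetic trunk usually lies against the vagus and merges with it in a sizeable minority. Enclosing it can flip the cardiac response, although this is thinly documented. My accelerating phenotype might just be the animals with two nerves in the cuff.

I'll ask the surgeon to trace the trunk over the whole 3 cm exposure and separate it before cuffing, opening fused epineurium gently and sparing fascicles. We will record each animal's anatomy, then verify with 30-second trains at 30 Hz. Breathing should slow by over 20% at about 0.8–1.2 mA, while heart rate drops only a few percent. Any animal whose heart accelerates gets its cuff inspected, reseated and retested before I give it a label.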